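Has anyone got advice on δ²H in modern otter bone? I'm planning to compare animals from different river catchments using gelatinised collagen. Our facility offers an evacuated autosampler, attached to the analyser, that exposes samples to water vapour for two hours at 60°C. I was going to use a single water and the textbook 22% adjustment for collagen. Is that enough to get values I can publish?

Your 22% probably comes from a different treatment than the facility's two-hour online one. With that treatment, gelatinised archaeological collagen from a hyperarid region has an exchangeable fraction of just 5–10%, typically 6%. Whether fresh bone behaves likewise is unsettled, and labs report differing numbers anyway. A wrong fraction can move your answers by tens of per mil, so start by measuring it.

Take two 0.3–0.4 mg subsamples per otter and equilibrate them with separate waters roughly 1000‰ apart. Pump away the vapour and analyse them without letting air in. Divide the difference between subsamples by α times the difference between waters, α being the fractionation factor you report. That gives f. The value to publish is (δtotal − f × δex) / (1 − f), with δex = α(δwater + 1000) − 1000.

Also rerun replicates from two or three otters for longer, with identical drying. If f grows, try extending the time for samples and standards until it settles. Then adjust each animal by the fraction it actually shows.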